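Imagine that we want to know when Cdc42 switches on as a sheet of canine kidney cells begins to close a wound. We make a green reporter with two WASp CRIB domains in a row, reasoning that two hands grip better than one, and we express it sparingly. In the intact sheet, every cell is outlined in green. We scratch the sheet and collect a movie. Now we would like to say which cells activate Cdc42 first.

Look again at the frame before the scratch. Those outlines could come from how we built the probe. In HeLa cells, neighboring WASp CRIBs go to the membrane unprompted, and a weak promoter doesn't stop them. Our tighter grip may have cost us the baseline we need for timing anything. The evidence is qualitative and concerns a single construct, so we must check in kidney cells.

How do we keep two hands? We can seat the fluorescent protein between the domains, or let dimericTomato bring two single-domain molecules together. Either arrangement partly relieves the problem and relocates better than a lone domain.

So we build both, plus the lone domain, and compare resting cells with cells carrying free fluorescent protein. Strong outlines disqualify a design. Next, at low sensor expression, we pull the ITSN1 catalytic region to the membrane with rapamycin and watch for five minutes. We score background-corrected cytosol as 100 × (1 − after/before), hoping for around thirty percent from the dimer. After confirming membrane gain against a membrane marker and checking Rac and Rho specificity, we return to our wound.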